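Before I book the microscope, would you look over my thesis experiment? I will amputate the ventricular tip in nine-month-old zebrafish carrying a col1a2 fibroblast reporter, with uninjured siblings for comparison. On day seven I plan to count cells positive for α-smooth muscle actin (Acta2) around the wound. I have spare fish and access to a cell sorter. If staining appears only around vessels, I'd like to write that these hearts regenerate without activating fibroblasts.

That staining pattern wouldn't support your sentence. After this operation, adult zebrafish fibroblasts mount a response with no detectable induction of Acta2, so I would reorganize the experiment.

Add a day-three group, and make the number of reporter-positive cells at three and seven days your main imaging result. Expect more than in the uninjured siblings.

Use the spare fish to isolate fibroblasts together with epicardium, the heart's surface layer, from injured and uninjured hearts. Measure postnb and fn1a/b, which encode periostin and fibronectin. These activation genes climb strongly in that population while acta2 RNA does not.

Keep your antibody for a few day-seven and control hearts, imaged alongside the reporter and a nuclear dye. Score roughly 650 cells in each lower ventricle, treating vessel walls as your positive control and omitting them from the count. Don't name any Acta2-positive cell a fibroblast on that stain alone.

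If reporter counts and activation genes go up while Acta2 stays level, write that fibroblasts are activated without detectable Acta2 induction.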